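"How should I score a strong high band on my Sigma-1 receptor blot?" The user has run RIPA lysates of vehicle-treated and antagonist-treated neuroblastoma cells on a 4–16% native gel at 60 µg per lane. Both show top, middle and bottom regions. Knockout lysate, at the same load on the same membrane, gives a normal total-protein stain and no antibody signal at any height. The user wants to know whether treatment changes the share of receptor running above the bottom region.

Count the high band as receptor signal. Such a band causes trouble when heavily loaded RIPA lysate produces antibody background near the top of a native gel, which can happen despite a clean SDS-PAGE result. That background shows itself by persisting in knockout cells. Your knockout lane contains protein, was handled identically and is blank throughout, so all three regions depend on the receptor. Dropping the top one would discard real signal, and ordinary whole-lane densitometry is appropriate.

1. Choose an exposure in which no region is saturated, because a clipped band will be underestimated.
2. Draw boxes around the top, middle and bottom regions, and use the same boundaries for vehicle and treated lanes.
3. Subtract the local membrane baseline from every box. Call the corrected intensities T, M and B.
4. Calculate (T+M)/(T+M+B) for each lane. This is the share of signal above the bottom region. Because it is a ratio within one lane, it needs no normalisation to a separate denaturing blot, where the antibody may react differently.
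5. Also express T, M and B individually as fractions of their sum, so that movement between the two upper regions remains visible.
6. Repeat the measurement with independent cultures, pairing each treated sample with its own vehicle control. Report the mean difference and its confidence interval. An antagonist is expected to move signal out of the bottom region.
7. Show the full height of the blot in the figure, including the knockout lane, so that readers can see what was counted.

Describe the outcome as the distribution of receptor signal after extraction. Band position does not establish how many receptor subunits a complex contains, and the fractions need not match those in living cells. Your assignment holds for this cell line, antibody and buffer, so include the knockout again if you change any of them.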